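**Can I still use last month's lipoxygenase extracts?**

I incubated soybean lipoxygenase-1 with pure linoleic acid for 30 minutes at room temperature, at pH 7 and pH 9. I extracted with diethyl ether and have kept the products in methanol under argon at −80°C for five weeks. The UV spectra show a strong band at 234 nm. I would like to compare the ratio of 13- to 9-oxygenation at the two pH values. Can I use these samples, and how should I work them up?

**Best answer**

Yes, use them as they are.

Methanol storage causes trouble when an extract contains a leukotriene A-type epoxide. The 15,16-epoxytriene from α-linolenic acid, for example, can apparently survive incubation and extraction, then react slowly with methanol to give an equal pair of methoxy artifacts. The clues are triene bands near 260, 270 and 280 nm and a matched pair of diols alongside a vicinal diol.

Your substrate, however, is linoleic acid. It has only two double bonds and cannot form that epoxytriene. Your 234 nm band fits ordinary conjugated diene hydroperoxides, for which cold methanol is a suitable solvent. The standard workup applies.

1. Let each vial reach room temperature before opening it, remove a portion and return the stock to the freezer under argon.
2. Estimate the concentration from the absorbance at 234 nm, using a molar absorption coefficient of about 25,000 per molar per centimeter.
3. Reduce the hydroperoxides to hydroxides with a small excess of triphenylphosphine.
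4. Prepare methyl esters by your usual procedure, evaporate under nitrogen and dissolve the residue in hexane.
5. Separate on silica with about 0.7% isopropanol in hexane, monitoring at 234 nm. The main 13-hydroxy ester elutes before the 9-hydroxy ester.
6. Confirm the assignments with authentic standards or by GC/MS of the trimethylsilyl ethers.
7. Divide the 13-hydroxide area by the 9-hydroxide area for each pH. Their chromophores are essentially the same, so the areas can be compared directly.

As in any positional analysis, run a blank without enzyme, because autoxidation produces both isomers and pulls the ratio toward one. Chiral HPLC helps if that background is substantial, since autoxidation products are racemic. You have no reason to change the storage solvent or add an adduct correction.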